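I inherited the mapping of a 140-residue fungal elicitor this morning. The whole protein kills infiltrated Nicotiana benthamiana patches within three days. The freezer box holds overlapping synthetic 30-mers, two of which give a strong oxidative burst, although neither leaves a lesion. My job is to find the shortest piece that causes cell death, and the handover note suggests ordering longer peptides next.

What stands out is that every nonlethal fragment was a free peptide. Such peptides can trigger the burst without killing, even when the same segment kills on a carrier. I'll keep peptides for the burst and map death with purified, uncleaved His-tagged maltose-binding protein (MBP) fusions at 1 µM, provided that comfortably exceeds the whole protein's half-maximal dose. I'll trust a negative only when an intact fusion repeatedly resembles MBP alone while a longer one kills. The evidence covers just one family, so I'll compare my core in both formats.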